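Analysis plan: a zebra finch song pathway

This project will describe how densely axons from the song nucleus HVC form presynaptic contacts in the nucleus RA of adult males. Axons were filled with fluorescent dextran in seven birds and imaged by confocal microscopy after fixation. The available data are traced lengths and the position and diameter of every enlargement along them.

Enlargements per length will be reported as varicosity density, because enlargements of any size may lack synapses and synapses may lie between them. Contact density equals this value × p / s, with p the share of enlargements that are synaptic and s the share of presynaptic sites seen optically. We will tabulate it for assumed values of 0.5–1 for each, without presuming cancellation. Mouse calibrations are inconsistent and may not apply to finches. Any conclusion that changes across the table will await measurement of both fractions by correlated electron microscopy in our birds.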